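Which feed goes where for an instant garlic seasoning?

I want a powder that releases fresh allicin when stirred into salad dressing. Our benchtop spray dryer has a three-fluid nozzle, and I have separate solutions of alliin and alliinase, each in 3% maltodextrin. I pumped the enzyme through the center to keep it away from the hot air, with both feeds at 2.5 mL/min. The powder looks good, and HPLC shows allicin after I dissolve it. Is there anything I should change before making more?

Best answer: The allicin you measure comes from alliin that survived drying unreacted. Any made earlier is unstable and largely lost. So swap your lines, sending alliin through the inner channel and alliinase through the outer. Alliinase tolerates mild drying in maltodextrin, and sheltering it can cost a fifth or more of your yield. The likely reason is that small alliin molecules diffuse into the core, where the enzyme stays wet and active longest. That mechanism is inferred, so dry a batch each way and compare allicin an hour after dissolving.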